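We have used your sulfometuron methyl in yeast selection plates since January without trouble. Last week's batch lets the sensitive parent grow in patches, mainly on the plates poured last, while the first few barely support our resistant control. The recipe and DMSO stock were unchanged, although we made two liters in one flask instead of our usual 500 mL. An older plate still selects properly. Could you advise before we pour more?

The most likely cause is uneven mixing in the larger flask. Your first plates seem to have received too much sulfometuron methyl and the last too little. Two liters of molten agar is much harder to swirl than 500 mL, and this poorly soluble compound can also precipitate where the DMSO stock enters, making the distribution worse.

Heat may have contributed, since a large flask cools slowly and takes longer to pour, and sulfonylureas break down in hot, acidic medium. That could weaken the last plates, but would not explain why the first ones inhibit your resistant control.

The simplest fix is to return to 500 mL portions, dosing each just before pouring. If you prefer one batch, autoclave it in a 4 L flask with a large stir bar and cool it to about 55°C in a water bath. Check that the stock is fully thawed and free of crystals, then add it slowly while stirring. Keep stirring for two to three minutes without drawing in bubbles, and pour within about 20 minutes, remixing between sleeves.

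Number the plates as you pour and test the first, middle and last before using the rest. Spot 5 µL of tenfold dilutions of both strains, starting at an OD600 of about 0.5, and include a drug-free plate and an older good plate if you have one left. After three days at 30°C, the resistant control should grow equally well across the batch, with the parent suppressed throughout.

If only the last plates are still weak, shorten the time the drug spends in hot agar. If they are all weak, make fresh stock and a 500 mL batch, confirming that the medium lacks isoleucine and valine, which bypass the inhibition.

I would discard last week's batch, since even the middle plates contain an unknown dose. Restreak any colonies you picked from it on verified plates, and repeat any selections that gave nothing, as the early plates may have suppressed real transformants.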